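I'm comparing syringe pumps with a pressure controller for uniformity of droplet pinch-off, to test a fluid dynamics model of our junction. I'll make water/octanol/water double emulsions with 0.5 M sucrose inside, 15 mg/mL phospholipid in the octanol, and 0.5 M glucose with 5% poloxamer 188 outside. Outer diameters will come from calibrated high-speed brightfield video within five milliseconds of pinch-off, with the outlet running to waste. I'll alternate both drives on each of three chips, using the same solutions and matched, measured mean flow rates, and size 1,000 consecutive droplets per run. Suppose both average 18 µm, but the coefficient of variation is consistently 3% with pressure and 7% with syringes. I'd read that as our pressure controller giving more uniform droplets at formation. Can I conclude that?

The first thing that could separate a droplet's recorded size from its size at formation is exchange of material. Water can cross the shell, since the poloxamer leaves the solutions imperfectly balanced, but even a generous osmotic flow of 1 µm/s would move the surface only 5 nm in five milliseconds. Octanol can dissolve outward, but its solubility of about 0.05% and a diffusion distance of a few micrometres also limit that loss to nanometres. Later separation of the octanol pocket, bursting or coalescence cannot affect a diameter you have already recorded.

A newly detached droplet could still be deformed. However, with octanol's viscosity and an interfacial tension as low as 1 mN/m, it should relax in roughly 0.1 ms. Any sustained stretching depends on geometry and flow, and you use the same chips and measured mean flows.

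Next, the droplet becomes an image. Your standard deviations would be 0.54 and 1.26 µm, so pixelation and blur could contribute to the smaller one. But equally sized droplets at similar speeds share that error, which would shrink the apparent contrast between drives. Explaining the gap would take about 1.1 µm of additional, independent error appearing only with syringes.

Finally, the images become a distribution. Sizing consecutive droplets at the junction avoids selecting survivors. A thousand may span only a short time and miss slow drift, but a lucky window would not explain the same ranking across alternated runs on three chips. That design also deals with chip differences and progressive fouling. Any syringe pulsation that remains is part of the effect you are testing.

So yes, with that result you can conclude that your pressure controller gives more uniform outer diameters at formation than your syringe pumps under these conditions. Go ahead as planned.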